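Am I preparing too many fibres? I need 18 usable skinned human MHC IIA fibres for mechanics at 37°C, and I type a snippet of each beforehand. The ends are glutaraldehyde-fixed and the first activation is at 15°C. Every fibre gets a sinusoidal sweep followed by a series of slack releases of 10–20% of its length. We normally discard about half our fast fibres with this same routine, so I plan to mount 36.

Go ahead with 36, since 18/(1 − 0.5) = 36, and keep a few spares because that only meets your target on average.

Heavy oversampling is wasteful when losses are borrowed from harsher protocols and applied to fixed-end fibres that are first activated cold and then held almost perfectly still. Those lose only around 5% over three minutes at 37°C. Your fibres also undergo large slack releases, so that figure cannot be assumed. Your estimate comes from the very routine you will run, which makes it the right one to use.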